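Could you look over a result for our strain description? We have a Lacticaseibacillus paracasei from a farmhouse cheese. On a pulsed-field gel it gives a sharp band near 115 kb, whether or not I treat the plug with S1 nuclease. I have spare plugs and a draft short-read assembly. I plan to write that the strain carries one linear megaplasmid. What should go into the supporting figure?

Matching bands can arise in several ways. A linear plasmid migrates in both lanes, and so do some circles. Other large circles stay in the well until S1 opens them, and one of about 115 kb would then land on your existing band. So far, you have at least one plasmid of unproven shape.

Search your unplaced contigs for further replicons, and test possible circles by outward PCR and sequencing across the join. Keep candidates whose lengths disagree with the gel, since linear plasmids can assemble short.

Make the main panel a Southern blot of equally loaded lanes, wells included. Probe for each replicon separately, after excluding cross-hybridization. If one probe marks both bands while another shifts from the well to the band after S1, you have two plasmids.

For the second panel, use an enzyme that cuts the plasmid once, well away from its supposed ends. One full-length product indicates a circle, and two shorter products indicate linearity, although your probe may reveal just one. State an exact number once assembly and blots agree.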